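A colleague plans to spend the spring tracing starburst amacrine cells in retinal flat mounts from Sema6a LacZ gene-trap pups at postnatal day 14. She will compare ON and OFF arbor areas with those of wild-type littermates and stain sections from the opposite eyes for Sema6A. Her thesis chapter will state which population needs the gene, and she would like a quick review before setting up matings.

OFF starburst arbors look normal in this trap, although germline deletion cuts their area almost in half. The trap probably preserves some activity. Because antibodies can also miss OFF-cell Sema6A, her plan risks presenting a requirement of both populations as exclusive to ON cells. She should image entire somata, including the side facing the dendrites, and check negative staining across development with a tagged allele or single-cell sequencing. Above all, she should breed a germline deletion, confirm protein loss by western blot, and base the chapter on those animals.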